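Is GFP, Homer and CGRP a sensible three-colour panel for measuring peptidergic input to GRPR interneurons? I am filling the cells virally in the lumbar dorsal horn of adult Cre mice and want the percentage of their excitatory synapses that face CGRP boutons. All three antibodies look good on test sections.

Replace Homer with virally expressed, Cre-dependent PSD95-tagRFP, co-injected with your GFP vector. Homer is scarcely visible at many excitatory synapses on GRPR cells, even with bright puncta nearby and normal Homer1 mRNA, so you would undercount and might skew the percentage either way. In dendrites expressing both vectors, mark red puncta while blind to CGRP, then calculate the percentage apposed to CGRP boutons. Overexpressed PSD95 can affect synapses, so check spine density against fill-only tissue and make sure the puncta face glutamatergic terminals.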